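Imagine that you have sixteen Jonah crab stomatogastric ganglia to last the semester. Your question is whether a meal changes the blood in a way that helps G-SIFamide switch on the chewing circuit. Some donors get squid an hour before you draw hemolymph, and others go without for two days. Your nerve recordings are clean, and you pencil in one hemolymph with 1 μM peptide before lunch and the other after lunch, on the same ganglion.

That afternoon recording will mislead you. The morning treatment desensitizes the circuit, so expect most of the gastric mill response to be gone, even after hours of rinsing. Nobody yet knows the mechanism. Could you swap the order on alternate days? You would just mix suppressed responses into both groups and shrink the difference.

Could you check recovery? The peptide still speeds the pyloric rhythm, so everything looks fine. And 1 μM in saline seldom starts chewing even in a fresh ganglion, so that tells you little.

Instead, draw lots for eight fed and eight unfed. Give each ganglion fifteen minutes of its hemolymph alone, then fifteen with peptide, once.

Now watch the inferior cardiac neuron. You want bursts lasting at least a second, with pyloric interruptions and the gastric neurons joining in. Don't insist on lateral and dorsal gastric alternation, because dorsal gastric timing wanders. Skip one minute, score four 200-second stretches, and give each ganglion one rhythmic fraction. Feeding may raise it, but that is still uncertain, so put a confidence interval on your group difference.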